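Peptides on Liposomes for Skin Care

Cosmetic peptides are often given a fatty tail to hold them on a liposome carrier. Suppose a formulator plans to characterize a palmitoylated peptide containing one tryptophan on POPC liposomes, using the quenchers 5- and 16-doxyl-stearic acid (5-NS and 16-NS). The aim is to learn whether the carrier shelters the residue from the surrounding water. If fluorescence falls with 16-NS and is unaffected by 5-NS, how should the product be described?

The detail that matters is the lipid tail on the peptide. Quenching by the deep probe alone is traditionally taken to mean burial near the bilayer center, but an anchored peptide can give this response while its tryptophan is at least partly in water. The behavior occurs in POPC with self-assembling, PEG-linked VIKI peptides carrying cholesterol or tocopherol, and it depends on the tag. Whether it extends to a palmitoylated sequence is unsettled, so here the pattern establishes neither shelter nor exposure.

The question is answered chiefly with acrylamide, a water-soluble quencher that penetrates bilayers poorly. Prepare 5 μM peptide in buffer alone and with 0.5 mM POPC vesicles, and make matching samples of the peptide without its tail. Excite at 290 nm, titrate acrylamide, and obtain Ksv from I0/I = 1 + Ksv[Q]. Here I0 is the starting intensity and I is the intensity at acrylamide concentration [Q].

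Support this with the spectrum, which usually moves to shorter wavelengths in a nonpolar environment. Determine the emission center of mass for 10 μM peptide in 2 μM dodecyl maltoside, in the presence and absence of 2 mM POPC. When vesicles leave most of Ksv intact and move the emission red, the residue is at least partly exposed. Both measurements average bound and free peptide, and neither gives a depth.

Where the two conflict, titrate 16-NS into the peptide without liposomes. Any quenching shows that contact is possible without a bilayer, and the liposome-bound peptide should then be isolated and measured again.

Finally, verify association with the carrier. Add increasing peptide to vesicles labeled with di-8-ANEPPS, running solvent and free palmitic acid as controls. A declining 455/525 nm excitation ratio, read at 670 nm emission, reveals interaction even when tryptophan intensity titrations are inconclusive, although it does not measure the fraction bound.

The formulator should leave insertion depth out of the product description, state exposure from the acrylamide and spectral results, and cite the dye titration for binding.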